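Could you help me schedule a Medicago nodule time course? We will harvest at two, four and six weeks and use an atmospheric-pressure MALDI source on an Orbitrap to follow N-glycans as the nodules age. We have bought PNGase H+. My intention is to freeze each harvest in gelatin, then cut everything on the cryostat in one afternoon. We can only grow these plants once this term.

Build the schedule around paraffin blocks. Unfixed frozen nodules can release too few glycans to detect, perhaps through protein loss or poor enzyme access, and a different ion source cannot repair that.

1. Before harvesting, take a spare nodule through the steps below. Evidence is limited and mixed across labs, so verify that your instrument finds xylosylated and core-fucosylated glycans as sodium adducts within 3 ppm.
2. At every harvest, immerse nodules in 10% formalin for 24 hours. Rinse, dehydrate, clear in xylene and embed. This is the change that matters most.
3. Place 7 µm sections of all three ages on one slide. Heat for an hour at 60°C, remove the wax and rehydrate.
4. Steam for half an hour in citraconic buffer near pH 3, then dry immediately. Leave out the water exchange found in PNGase F protocols, since PNGase H+ needs acid.
5. Apply enzyme at about 100 U/mL and keep the slide humid at 37°C for two hours.
6. Spray 7 mg/mL CHCA and acquire positive ions with 50 µm pixels.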